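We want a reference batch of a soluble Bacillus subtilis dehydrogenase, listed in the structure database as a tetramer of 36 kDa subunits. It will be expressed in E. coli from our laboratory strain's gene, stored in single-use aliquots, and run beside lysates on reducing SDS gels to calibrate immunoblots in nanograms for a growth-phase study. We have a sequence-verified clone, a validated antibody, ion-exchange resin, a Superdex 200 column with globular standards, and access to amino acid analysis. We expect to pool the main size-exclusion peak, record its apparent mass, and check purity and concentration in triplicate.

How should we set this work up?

The batch needs to deliver a known mass of the right polypeptide to each lane, which is a fairly forgiving requirement. The database tetramer predicts about 144 kDa, but the column could give a different apparent mass because of shape, dissociation or a real difference from the deposited assembly. That would hardly matter here. Heating in SDS and reductant turns both the standard and the enzyme in the lysates into 36 kDa chains, so neither native assembly nor activity enters the calibration. Sequence differences from the database strain are equally harmless, since the clone comes from the strain being studied.

There are a few ways for the protein to go astray. Inclusion bodies and aggregates in the void volume would reduce yield without corrupting the main peak, and a nanogram standard needs little material. Substantial clipping should show on the purity gel. A less visible risk is that subunits assemble with a similarly sized E. coli homologue and carry it through purification, inflating the measured concentration. With strong overexpression and ion exchange, however, I would expect that contribution to be small beside ordinary blot error, and nothing stated suggests otherwise.

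Bound nucleotide cofactor could distort an absorbance reading, but amino acid analysis avoids that problem. Loss to tube walls mainly threatens very dilute protein, and the usual practice of storing a concentrated stock and diluting into sample buffer deals with it. Single-use aliquots already remove repeated freezing and thawing as a source of drift over the study.

The work can go ahead as proposed. Purify by ion exchange and Superdex 200, pool the main peak, record its apparent mass as a description of the batch, and make the triplicate checks, with amino acid analysis supplying the concentration. The aliquots can then serve as an ordinary dilution series beside the lysates on each blot.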